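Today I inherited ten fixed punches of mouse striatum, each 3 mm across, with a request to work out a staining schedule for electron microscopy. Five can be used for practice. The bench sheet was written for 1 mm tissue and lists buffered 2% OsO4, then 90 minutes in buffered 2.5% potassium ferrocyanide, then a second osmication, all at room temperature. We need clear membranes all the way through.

I can estimate the first bath from the square law. Taking 22 hours for 4 mm gives 22 × (3/4)², or roughly 12.5 hours, and I will verify penetration on an offcut from the middle of a practice punch.

My temptation is to multiply the ferrocyanide time by nine. But that solution can also pull osmium back out, so my surface could be fading while the interior is still waiting. Left very long at room temperature, the punch could fall apart. Staying at 90 minutes risks uneven contrast.

Could I just cap it at 12 hours? Experience differs among labs for unknown reasons, and 17–22 hours followed by more osmium can stain 2 mm brain evenly. That doesn't validate anything at 3 mm, though.

Lacking a matching protocol to follow whole, I will assign the practice punches 1.5, 6, 12, 18 and 24 hours, holding everything afterwards constant. The decision rests on electron micrographs of each edge and core. Pallor at the rim or around vessels suggests I overshot, while a dull core suggests I stopped early. I will take the earliest time that passes in both places.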